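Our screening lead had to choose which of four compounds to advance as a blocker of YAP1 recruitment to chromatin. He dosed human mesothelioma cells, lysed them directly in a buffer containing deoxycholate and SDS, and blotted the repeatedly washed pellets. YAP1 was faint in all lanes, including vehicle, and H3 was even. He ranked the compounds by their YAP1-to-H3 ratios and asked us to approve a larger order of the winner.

Hold the order, because this ranking may reflect detergent washout, which H3 cannot reveal. Standard fractionation can track nuclear entry, but measuring binding through these washes needs crosslinking. Repeat the dosing, rinse, and expose intact cells to the reversible crosslinker DSP (1 mM in PBS, 30 minutes, room temperature). Quench with Tris, remove background protein with 6 M guanidine buffer, wash the pellets and release the links with DTT. Laboratories disagree on how much YAP1 escapes, so compare vehicle samples with and without DSP, and check trends by immunofluorescence before ranking again.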